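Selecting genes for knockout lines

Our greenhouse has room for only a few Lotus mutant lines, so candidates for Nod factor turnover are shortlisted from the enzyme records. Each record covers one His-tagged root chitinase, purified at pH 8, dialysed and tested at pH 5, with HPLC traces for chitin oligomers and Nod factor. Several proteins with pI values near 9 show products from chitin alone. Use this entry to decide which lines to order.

1. Keep the chitin-only candidates on the shortlist until retested. The recorded conditions can miss Nod factor cleavage despite a good chitin result, so you could discard the right gene.
2. Extract them again in the cold at pH 7.5, and hold that pH through nickel elution. Proteins may be unstable nearer their pI.
3. Add one eluate volume of glycerol at once, then adjust to pH 7.0 with 500 mM sodium acetate, pH 4.0. This aims to preserve activity. Allow about 0.47 eluate volumes of acetate, checking beforehand on blank buffer.
4. Assay fresh at 0.25 µg/mL in 25 mM potassium phosphate, pH 7.0, with 60 µM Nod factor, 0.5% DMSO and 10 µg/mL BSA, for 12 hours at 37 °C. Strong dilution makes dialysis unnecessary.
5. Apply steps 2 to 4 together, because nobody knows which matters most. Their generality is untested, so recheck negatives at pH 5 and 6.
6. Order lines for enzymes whose products are confirmed by mass and absent from empty-vector controls. Then measure degradation by mutant roots, since cleavage in a tube does not prove a biological role.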